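Have you considered, dear student, how much a negative result depends on the test? Yeast workers detect phosphorylation of the protein Chk1 as a slower band on a blot. Normal cells show it plainly after DNA damage, but a weakly phosphorylated mutant can show none, because too little protein shifts.

People testing touch in rats press the skin with filaments of graded force. A set made for paws may draw no flinch from the chin of a feeding rat, although stiffer filaments do. In both cases, a test fitted to a ready responder makes a lesser response look like none.

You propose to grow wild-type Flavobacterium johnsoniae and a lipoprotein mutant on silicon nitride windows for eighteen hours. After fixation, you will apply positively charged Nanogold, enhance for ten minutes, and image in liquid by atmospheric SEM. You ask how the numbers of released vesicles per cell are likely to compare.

Your cells and filaments, like the normal yeast and the paw, register easily. Your vesicles resemble the faint band and the chin: gold leaves them poorly visible, probably because so little metal fits on them. Expect handsome images with few countable vesicles, and strains that may seem alike even if one sheds far more.

The rats might tempt you simply to use more gold, but the known remedy is to stain the membrane itself afterwards. Allow two days and work in the hood. After enhancement, give 2% osmium tetroxide with 1.5% potassium ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, and 2% osmium for 30, washing with water after each. Leave the dishes in 2% uranyl acetate overnight at 4 °C, wash, and give two minutes of 0.4% lead citrate before the last rinse.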